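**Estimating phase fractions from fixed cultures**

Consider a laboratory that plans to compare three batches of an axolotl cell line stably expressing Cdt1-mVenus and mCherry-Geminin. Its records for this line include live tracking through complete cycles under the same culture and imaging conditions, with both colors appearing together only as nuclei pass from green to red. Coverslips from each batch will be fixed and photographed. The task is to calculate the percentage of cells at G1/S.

A fixed image can be converted into phase fractions when each color class corresponds to one stretch of the cycle. This requirement fails for reporters that are double-positive both at G1/S and from G2/M through mitosis, as axolotl Cdt1 and Geminin probes can be in cultured cells. Laboratories differ on that behavior, which makes evidence from the cells in use decisive.

In this case, the tracking records supply that evidence. They cover whole cycles under matching conditions and contain a single period of overlap, at G1/S. Conventional scoring therefore applies without further validation.

Subtract the background and apply the same channel thresholds to every batch. Assign mVenus-only nuclei to G0/G1, double-positive nuclei to G1/S and mCherry-only nuclei to S/G2, counting mitotic figures separately. Then calculate:

G1/S percentage = 100 × double-positive nuclei ÷ all scored nuclei.

For example, a coverslip with 40 double-positives among 500 scored nuclei would give 8%. Average the replicate coverslips within each batch, and report those values as the percentages at G1/S.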